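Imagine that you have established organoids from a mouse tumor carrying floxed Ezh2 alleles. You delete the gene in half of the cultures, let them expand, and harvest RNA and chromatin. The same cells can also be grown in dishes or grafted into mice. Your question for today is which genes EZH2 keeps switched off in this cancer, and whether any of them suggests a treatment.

Most of you will answer Hox genes. In mouse lung adenocarcinoma, that is right for monolayers and wrong for tumoroids and tumors. Null tumoroids lose most H3K27me3 peaks, but the survivors cover promoters such as those of Hox, Sox and Nkx genes. Perhaps slower division lets EZH1 maintain them, although that is unproven.

So first, and above all, predict from the matching culture format. In comparable tumoroids, expect Hox silence in both genotypes and responses from lineage genes that lose the mark, like Foxp2 in lung.

Second, profile monolayers and sorted tumor cells alongside, and measure their cell cycle states. Contrast the genotypes within each system, since opposite responses cancel when pooled.

Third, look at Hox counts before you filter. If a gene is silent, call it unexpressed and leave its fold change alone.

Fourth, establish the deletion by measuring EZH2 protein and global H3K27me3. Quiet Hox genes cannot tell you that it failed.

Fifth, map the mark in your tumoroids. Take genes upregulated in both tumoroids and tumors, at log fold change above 0.5 and FDR below 0.05, and intersect them with peaks that disappear or decline at least twofold. You need this because many expression changes come without local loss of the mark.

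Sixth, put EZH2 back. The normal enzyme should repress a methylation-dependent target, and a catalytically dead one should fail to.

Seventh, test drug ideas in 3D and in animals, with comparable treatment durations. Monolayers can hide a vulnerability such as BET inhibitor sensitivity.

Remember that this picture comes from one model, and that medium may matter as well as geometry. Repeat the comparison in your tissue. Nor should you assume it holds for Eed or Suz12 deletion, which disables all PRC2, or for EZH2 inhibitors, which can strip more peaks than deletion does.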